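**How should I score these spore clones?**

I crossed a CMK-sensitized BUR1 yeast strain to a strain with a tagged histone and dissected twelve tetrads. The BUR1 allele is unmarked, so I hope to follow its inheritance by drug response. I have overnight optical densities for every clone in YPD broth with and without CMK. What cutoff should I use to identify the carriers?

**Best answer:** Any cutoff could miss carriers, since Bur1 activity in broth starts rebounding within roughly one division. Agar can keep them inhibited for days. Spot density-matched, threefold dilutions on 10 µM CMK and 0.1% DMSO plates. After two to three days at 30°C, pick clones that grow on DMSO but poorly on CMK. Labs report mixed results, so check that your two parents separate clearly. For liquid follow-up, blot substrate phosphorylation at 15 minutes, or try redosing every 20–30 minutes and verify by blot.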